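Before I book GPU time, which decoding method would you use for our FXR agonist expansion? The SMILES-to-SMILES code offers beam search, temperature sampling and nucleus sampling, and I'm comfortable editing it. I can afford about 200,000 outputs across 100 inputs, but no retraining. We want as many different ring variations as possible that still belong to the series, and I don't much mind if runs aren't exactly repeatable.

I'd use temperature sampling at 1.2, with the conserved core written first in each input if your model was trained on randomised, aligned pairs. Such pairs often share their opening tokens, so the model seems to copy the start and edit later parts. Canonical or randomly started strings can therefore expose the core and protect the rings you want varied, which may matter more than the decoder. Shuffle atoms with RDKit's RenumberAtoms, write with canonical=False, keep the string that completes the core soonest, and check that the loader doesn't canonicalise it again.

Beam search tends to spend its budget on near-identical, high-probability edits, while high temperature admits the unlikely tokens that break ring closures. Discard partial strings that cannot become valid, or add nucleus sampling at top-p 0.95.

Define series membership as a SMARTS pattern beforehand, covering only what must stay, including the acid or its isosteres if your series depends on one. None of the three decoders enforces this. Since you can edit the code, also force the output to start with the input's core tokens, written with the attachment point last, and sample the rest. Check that this prefix doesn't freeze a position you want varied. It works best when the variable ring is at one end. For central ring replacements, lead with one flanking group and filter on both.

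Spend about 10,000 outputs on a pilot with ten varied inputs, comparing canonical, randomised, core-first and forced-prefix strings, since the gain isn't guaranteed. Then test temperatures of 1.0, 1.2 and 1.4 on the best. If the model was trained only on canonical SMILES, keep canonical inputs and include beam search, which can win with those. Judge by distinct ring systems among valid, in-series molecules, since unique SMILES counts mostly reward methyl and halogen shuffling. If duplicates dominate with nucleus sampling, raise top-p to 0.99 or 1, because with a small vocabulary the cutoff can remove the very tokens that start unusual rings.

Run the remainder in rounds of about 20,000, deduplicating across all inputs and moving the budget to those still yielding new rings. Check those rings against ChEMBL to flag implausible ones. Beam search is better if you later want a short list of conservative analogues, and if sampling plateaus early, enumerating ring replacements in RDKit will add more than further GPU time.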